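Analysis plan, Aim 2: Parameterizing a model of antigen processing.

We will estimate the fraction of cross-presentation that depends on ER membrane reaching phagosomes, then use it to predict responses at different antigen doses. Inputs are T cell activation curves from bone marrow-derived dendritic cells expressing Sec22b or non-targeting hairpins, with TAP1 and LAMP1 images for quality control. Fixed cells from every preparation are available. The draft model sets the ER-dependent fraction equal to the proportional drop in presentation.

Fitting will wait for measurements of insulin-regulated aminopeptidase (IRAP) and syntaxin 6. Their storage endosomes can almost vanish after knockdown despite normal TAP1 and LAMP1. Because losing IRAP alone hastens phagosome maturation and reduces cross-presentation, the draft fraction may be inflated.

Using matched, unsaturated confocal stacks, we will regress each marker's per-cell mean on co-stained Sec22b. If both decline with Sec22b, we will treat the ER fraction as unresolved and measure phagosomal calnexin separately. No correction factor is known. Since endosome loss rests on single-hairpin imaging, we will verify it by Sec22b knockout.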